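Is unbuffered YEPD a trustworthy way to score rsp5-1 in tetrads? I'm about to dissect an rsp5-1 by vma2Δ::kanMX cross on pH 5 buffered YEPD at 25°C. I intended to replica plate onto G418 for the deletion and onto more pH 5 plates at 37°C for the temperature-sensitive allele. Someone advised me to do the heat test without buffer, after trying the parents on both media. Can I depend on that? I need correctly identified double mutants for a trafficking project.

With only the buffered replicas, you will miscall spores. The rsp5-1 single mutant grows at 37°C on pH 5 YEPD and can pass for wild type, while rsp5-1 vma2Δ grows very poorly. Temperature sensitivity will therefore seem not to segregate 2:2.

The advice is sound, provided the parents behave distinctly on your plates. Spot ten-fold dilutions of both parents and wild type on buffered and unbuffered YEPD, and give them at least three days at 25°C and 37°C. If rsp5-1 fails at 37°C without buffer while wild type grows, you can use that condition for the G418-sensitive spores. Be more careful with the resistant ones, since vma2Δ itself can grow weakly away from its preferred medium.

Keep the masters at 25°C and put the parents on every replica. Use 2:2 segregation in complete tetrads to identify likely doubles, then spot several beside wild type and both singles on the same pH 5 plates at both temperatures. Take forward independent spores that grow much worse than either single at 37°C, confirming rsp5-1 by sequencing wherever the call is ambiguous.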